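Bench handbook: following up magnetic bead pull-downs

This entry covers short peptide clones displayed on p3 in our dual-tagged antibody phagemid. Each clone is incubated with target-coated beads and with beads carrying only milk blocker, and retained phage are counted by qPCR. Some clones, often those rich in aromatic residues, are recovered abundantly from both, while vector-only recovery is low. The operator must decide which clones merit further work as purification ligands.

1. Postpone rejection. A hydrophobic peptide may adhere to blocked surfaces because it is attached to the long tag linker. Low vector-only recovery says nothing about the two together.
2. Rebuild the clone with a spacer of three alanines. This is the essential step, because harsher washes and decoys still examine the original fusion. Excise the tags and intervening amber codon by inverse PCR, preserving the signal peptide, insert and qPCR amplicon.
3. Normalize original and rebuilt stocks by virion count, since unequal input distorts recovery. Prepare peptide-free phage from both backbones to establish each baseline.
4. Pull down a dilution series with both bead types, because one saturating dose can conceal selectivity.
5. Adopt the rebuilt clone when blank recovery declines and target recovery is maintained. Persistent blank recovery calls for testing the bead matrix and blocker. Add spacer residues only if target capture fails, as recessed sites may need more reach.
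6. Verify with synthetic peptide on the purification resin, since rankings can reverse between formats. Support for the short spacer is thin and comes from ELISA, so always run both constructs together.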